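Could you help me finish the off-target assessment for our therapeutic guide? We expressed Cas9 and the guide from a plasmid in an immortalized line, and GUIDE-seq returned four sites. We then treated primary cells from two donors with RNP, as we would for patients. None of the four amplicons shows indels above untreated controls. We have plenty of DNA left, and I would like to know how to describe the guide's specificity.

GUIDE-seq hits arise when breaks capture a DNA tag in the cells assayed. Infrequent breaks can escape, and site rankings can shift between systems. Your four negatives therefore leave editing elsewhere possible, even though plasmids generally cause more of it.

1. Predict candidates genome-wide with COSMID, permitting three mismatches across the 19 bases nearest the PAM.
2. Add your four hits, keeping every prediction.
3. Deep-sequence everything in your remaining treated and control primary-cell DNA.

How commonly this uncovers edits is poorly established. Until you have checked, report only that four sites lacked indels at your detection limit.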